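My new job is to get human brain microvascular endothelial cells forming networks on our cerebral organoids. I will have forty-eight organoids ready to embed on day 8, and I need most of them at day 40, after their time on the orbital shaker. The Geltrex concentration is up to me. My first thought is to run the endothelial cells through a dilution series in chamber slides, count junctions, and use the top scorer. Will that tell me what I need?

Thinking it over, it will not. The slides will favor something like 40%, where these cells network densely, and make 80% look useless. Yet organoids embedded with the same cells at 80% develop surface networks. The gel might carry the cells onto the organoid as it breaks down, or the tissue's own signals and endothelium could be responsible.

The slides also say nothing about breakage. Although 60% generally gives more branching on organoids, those droplets come apart easily during collection and shaking, and I cannot spare many.

So each organoid gets 20 µL of cold Geltrex mixed with 50,000 cells in 5 µL, set for 30 minutes at 37°C. I will feed endothelial and organoid media at 1:7 with 50 ng/mL VEGF, shake at about 85 rpm from day 11, and stain for CD31 on day 40. Some lines make vessels by themselves, so a few organoids will get the same gel and medium without added cells.

I would only change to 60% after seeing it survive my handling and improve the networks on organoids. This batch goes into 80%.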